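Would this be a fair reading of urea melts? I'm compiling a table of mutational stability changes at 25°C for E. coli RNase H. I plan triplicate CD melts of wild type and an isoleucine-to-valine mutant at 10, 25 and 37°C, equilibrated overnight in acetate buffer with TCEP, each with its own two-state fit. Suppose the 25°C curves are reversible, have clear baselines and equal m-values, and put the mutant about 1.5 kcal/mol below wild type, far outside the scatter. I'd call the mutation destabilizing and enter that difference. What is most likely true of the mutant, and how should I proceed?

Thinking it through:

Replacing isoleucine with valine removes one methylene group. At a buried site this commonly costs around 1 kcal/mol, so 1.5 is plausible for a well packed position. The question is whether anything between sample and fit could produce that difference artificially.

Protein might be lost to aggregation or chemical damage during the overnight incubation, but reversibility argues against this. TCEP limits disulfide formation, and acidic acetate buffer keeps carbamylation by urea-derived cyanate slow. Overnight equilibration together with reversible curves also makes a kinetic lag unlikely.

The more specific concern is that E. coli RNase H can form a partially folded intermediate with a structured helical core. A mutation that selectively weakens the rest of the protein could populate that state at equilibrium. CD would then count some partly folded molecules as native, and a two-state fit could misstate the stability change. However, an appreciable intermediate population would normally broaden the transition and lower the apparent m-value, or distort the folded baseline. Equal m-values and clear baselines argue that both proteins undergo essentially the same transition. With equal slopes, the difference also rests on a real midpoint shift, roughly 0.7 M urea for a protein of this size, and depends little on the long extrapolation to water.

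Temperature could complicate matters if the three sets of melts were forced into one model, but each is fitted separately. The 25°C value is measured directly, and somewhat different values at 10 or 37°C would not invalidate it.

The mutant is very likely destabilized by about 1.5 kcal/mol under these conditions, probably through lost hydrophobic packing. Proceed as planned and enter that difference with its replicate uncertainty.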